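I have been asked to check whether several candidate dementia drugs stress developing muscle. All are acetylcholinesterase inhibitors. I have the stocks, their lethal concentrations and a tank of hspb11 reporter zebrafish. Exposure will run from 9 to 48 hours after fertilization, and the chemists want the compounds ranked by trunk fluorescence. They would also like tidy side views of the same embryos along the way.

Those side views tempt me to keep everything in tricaine, but that could make active drugs look inert. The reporter seems to follow overworked muscle, even when the stimulus is mild heat, and anesthesia removes the response. I will therefore use small wells with room to twitch, confirm extra movement, and immobilize only for the final photograph.

First I will run drug and vehicle, each with and without tricaine, using 20–30 embryos apiece. Mean drug fluorescence divided by its matching vehicle mean should clearly exceed one only without anesthetic. My ranking will use unanesthetized exposures.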